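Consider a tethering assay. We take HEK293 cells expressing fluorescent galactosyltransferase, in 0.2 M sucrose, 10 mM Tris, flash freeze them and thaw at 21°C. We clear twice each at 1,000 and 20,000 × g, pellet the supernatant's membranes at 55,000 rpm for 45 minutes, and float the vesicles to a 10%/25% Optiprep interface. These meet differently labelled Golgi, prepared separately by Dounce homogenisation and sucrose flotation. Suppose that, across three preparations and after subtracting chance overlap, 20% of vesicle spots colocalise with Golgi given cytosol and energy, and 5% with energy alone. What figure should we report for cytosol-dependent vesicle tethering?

Freezing and thawing ruptures the plasma membrane, letting small vesicles escape while larger organelles stay mostly with the cell remains. Could we nevertheless be collecting shattered Golgi? Cisternae would have to break extensively into vesicle-sized pieces, which is unlikely after one freeze and thaw without homogenisation. Our repeated 1,000 and 20,000 × g spins remove stacks and large fragments before flotation, so we can reasonably treat the remaining labelled material as a vesicle-enriched fraction. With chance overlap already removed, we subtract the 5% seen with energy alone from the 20% seen with both additions. We report cytosol-dependent tethering of 15% of vesicle spots, with total colocalisation four times the control level.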